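When can a sample be signed off as normal? In fly testes, actin cones sweep along sperm bundles to package each cell separately. A mutant's cones may make the journey without doing the packaging, so watching them move misses defects that electron microscopy finds.

In hormone-deficient fly larvae, a cholesterol supplement may buy one moult, probably because weakened enzymes still work a little. Scoring only that moult hides the arrest that follows. Both inspections end before the demanding part has been tested.

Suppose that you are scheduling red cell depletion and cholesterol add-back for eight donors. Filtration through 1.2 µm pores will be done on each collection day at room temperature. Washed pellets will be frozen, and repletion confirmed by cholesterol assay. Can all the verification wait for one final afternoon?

This inspection also ends early, at the ingredient's return, and so will overlook later failures. Like cone movement or one moult, content can pass incompletely rescued samples, and frozen pellets allow no second opinion.

Red cells can regain all their cholesterol while still lacking cholesterol-enriched rim domains and filtering poorly. Checking this needs fresh, live cells.

1. Book the confocal microscope for every collection day.
2. Label untreated, depleted and repleted cells with the cholesterol probe mCherry-D4 (0.55 µM, 25 minutes, 20 °C).
3. Wash, attach to poly-L-lysine for four minutes, change the medium, allow four minutes of spreading and image immediately.
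4. Accept repletion only if content, domain count and the fraction at the rim match untreated values.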